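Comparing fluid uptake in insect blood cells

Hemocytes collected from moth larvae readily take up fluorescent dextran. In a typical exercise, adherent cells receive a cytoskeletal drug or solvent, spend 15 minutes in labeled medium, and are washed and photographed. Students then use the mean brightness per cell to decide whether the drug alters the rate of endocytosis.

Brightness reflects what entered less what escaped. Escape can be substantial within five minutes, so a drug that hinders both may more than halve entry yet leave final brightness unchanged.

To isolate entry, label for about one minute and confirm that control uptake is roughly linear around that time, since kinetics vary between cell types. To assess escape, load untreated hemocytes for two hours, rinse, and sample repeatedly during the first five minutes in dextran-free drug or solvent. Reduced early uptake with slower escape shows that both directions are inhibited.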